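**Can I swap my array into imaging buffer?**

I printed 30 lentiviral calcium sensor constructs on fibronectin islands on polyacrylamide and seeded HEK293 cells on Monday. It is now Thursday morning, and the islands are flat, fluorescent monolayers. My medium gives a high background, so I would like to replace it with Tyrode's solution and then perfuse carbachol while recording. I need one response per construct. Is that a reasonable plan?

**Best answer:** Yes, exchange the medium and perfuse as usual. Liquid handling is a concern on these arrays at seeding, when rinsing the dried print or newly attached cells may carry vector to the wrong islands. Your cells went on three days ago, so they are already anchored and expressing their constructs. Established arrays tolerate both operations you describe. Add warm Tyrode's solution gently at the dish wall, record a baseline, and start the carbachol. Do it today, because by day four HEK293 islands form mounds that detach easily.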